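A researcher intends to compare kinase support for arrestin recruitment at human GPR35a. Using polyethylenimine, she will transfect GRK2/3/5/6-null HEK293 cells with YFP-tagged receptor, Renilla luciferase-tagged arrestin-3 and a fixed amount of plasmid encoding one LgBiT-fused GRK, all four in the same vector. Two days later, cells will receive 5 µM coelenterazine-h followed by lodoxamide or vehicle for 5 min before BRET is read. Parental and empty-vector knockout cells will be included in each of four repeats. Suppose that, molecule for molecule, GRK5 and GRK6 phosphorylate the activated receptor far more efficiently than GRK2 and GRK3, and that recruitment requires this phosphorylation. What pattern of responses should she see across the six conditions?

I first wonder whether equal plasmid gives equal kinase. It needn't, and abundant GRK2 or GRK3 could partly compensate for poor efficiency. But erasing a large per-molecule advantage would take a comparably large expression imbalance in the opposite direction. With the same vector, tag and transfection method, I'd expect differences of roughly a few-fold at most, enough to reorder GRK5 and GRK6 but unlikely to close the gap between the pairs. An anti-LgBiT blot would check this.

Could the tag contaminate the BRET signal? LgBiT is a luciferase fragment, but without its complementary peptide it emits negligible light beside Renilla luciferase, and nothing here supplies that peptide.

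I therefore expect a robust lodoxamide-induced BRET increase over vehicle in parental cells and little or none in empty-vector knockout cells. GRK5 and GRK6 should each restore recruitment substantially, plausibly to around the parental level, while GRK2 and GRK3 should give little or only weak rescue, staying much nearer the empty-vector response.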